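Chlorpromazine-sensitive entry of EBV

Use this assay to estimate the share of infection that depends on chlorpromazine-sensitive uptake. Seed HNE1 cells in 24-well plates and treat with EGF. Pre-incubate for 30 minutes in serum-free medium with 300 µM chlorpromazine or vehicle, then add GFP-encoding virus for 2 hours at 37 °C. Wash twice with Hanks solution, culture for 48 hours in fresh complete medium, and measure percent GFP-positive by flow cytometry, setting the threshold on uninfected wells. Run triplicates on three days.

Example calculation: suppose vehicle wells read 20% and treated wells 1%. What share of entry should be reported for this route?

The arithmetic gives 1 − 1/20, or a 95% reduction, but this represents an entry route only if the treated cells remain healthy. Chlorpromazine is normally used against clathrin-mediated uptake at roughly 10–30 µM. It is a cationic amphiphile, and at 300 µM it disrupts plasma and lysosomal membranes, particularly without serum proteins to bind it. Exposure for two and a half hours is likely to kill or detach most HNE1 cells, and washing will not reverse that damage.

Reporting a percentage does not rescue the measurement. The remaining events would be dead cells or injured, unrepresentative survivors, which may fail to express GFP however the virus entered. The drug is also present with the inoculum and may damage the viral envelope. Together, these effects could readily explain the entire fall.

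No share of entry should be reported from these values. The assay should be repeated across roughly 5–30 µM, using only doses that preserve cell number and viability at 48 hours, with a live-cell gate and transferrin uptake to confirm inhibition. Adding drug after entry, and separately pretreating virus before diluting the drug away, would test for effects on expression and on virions.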